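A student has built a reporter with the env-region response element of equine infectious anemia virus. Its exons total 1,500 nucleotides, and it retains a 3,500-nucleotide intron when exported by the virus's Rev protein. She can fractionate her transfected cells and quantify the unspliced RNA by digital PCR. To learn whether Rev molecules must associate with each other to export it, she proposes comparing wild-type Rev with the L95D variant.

**Question 1. Which Rev variant should she use, and why?**

She should replace plain L95D. It is defective in nuclear localization as well as self-association, so it fails even on RNAs that tolerate weak multimerization.

One replacement is full-length L95D with an SV40 nuclear localization signal (NLS) just before the stop codon. Its severe multimerization defect suits a test of dispensability, but its incomplete nuclear recovery makes small losses hard to interpret. The other is E109K, which localizes normally and is the cleaner choice for attributing a defect on a long RNA, although its residual self-association can conceal dependence. She should locate the residues by alignment and use lysine at 109, since other substitutions may do little or nothing.

**Question 2. Which length matters, and how far will her answer extend?**

The exported molecule includes the intron, so it is 5,000 nucleotides long. With this element, E109K is likely to be impaired at that size yet nearly normal around 2,000. With the gag-region element, impairment can appear at little over 1,000, so no single threshold exists. Her answer applies to her transcript alone. She can explore length by extending the RNA while preserving its protein product and single functional response element, though added sequence may also add inhibitory elements.

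**Question 3. What would make the result convincing?**

She should first confirm nuclear localization by immunofluorescence and weakened self-association by proximity ligation of differently tagged copies. She also needs a short Rev-dependent control that stays active and a long one that is impaired, because losing both suggests a generally faulty protein. Wild-type Rev-NLS is a useful extra control for the fusion.

For each transcript, she then measures total, nuclear and cytoplasmic RNA at several Rev doses, alongside wild-type and no-Rev samples. Ratios alone can understate defects because retained RNA is probably degraded. A loss clearly beyond that of the short control supports dependence, whereas preserved export does not establish that monomers suffice.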